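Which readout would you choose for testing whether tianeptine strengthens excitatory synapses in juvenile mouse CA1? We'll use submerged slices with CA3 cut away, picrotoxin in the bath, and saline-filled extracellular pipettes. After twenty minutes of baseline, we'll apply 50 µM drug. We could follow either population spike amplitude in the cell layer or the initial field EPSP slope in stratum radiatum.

Bursts spreading from CA3 are the usual fear with picrotoxin, but your cut prevents those. The subtler issue is that this drug seems to lift an internal block, so a technique that drains away the blocker could leave it nothing to do. Whole-cell recording can do that to polyamines, even at −70 mV. Such experiments call for 100 µM pipette spermine and, since labs' findings conflict, a check with and without it.

Washout needs an opening into the cell, however, and your electrodes remain outside. The neurons keep their own polyamines, so you have nothing to replace.

Choose the initial slope, which tracks synaptic strength more directly, whereas the spike also depends on excitability. Fill the pipettes as planned, stimulate submaximally, and measure 10–20 minutes into the application.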